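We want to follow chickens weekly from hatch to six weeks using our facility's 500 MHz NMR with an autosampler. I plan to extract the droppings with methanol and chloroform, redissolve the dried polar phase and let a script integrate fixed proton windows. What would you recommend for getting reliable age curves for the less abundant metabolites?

Switch to ultrafiltered fecal water before the first collection. Bligh–Dyer extraction of chicken feces gives lower concentrations and leaves a broad underlying signal that is inconsistent across samples. Expect that at 500 MHz too. Your script would credit it to whichever metabolite occupies the window, which could bend the age curves. It may come from residual macromolecules.

For each sample, give a 3 kDa filter ten glycerol-removing rinses (500 μL water, 14,000 × g, 5 minutes per rinse). Follow with 350 μL fecal water (14,000 × g, 30 minutes, 4 °C), and submit the filtrate. If the curves need absolute units, add known spikes before filtration to see how much gets through.

Should filtering everything prove impractical, baseline subtraction is second best. Taking away the minimum within 175 Hz on either side removes most distortion at 700 MHz, but you would need to confirm your main trends at nearby widths and with filtered portions. Flatness alone doesn't demonstrate accuracy. I would budget for filters at every time point.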